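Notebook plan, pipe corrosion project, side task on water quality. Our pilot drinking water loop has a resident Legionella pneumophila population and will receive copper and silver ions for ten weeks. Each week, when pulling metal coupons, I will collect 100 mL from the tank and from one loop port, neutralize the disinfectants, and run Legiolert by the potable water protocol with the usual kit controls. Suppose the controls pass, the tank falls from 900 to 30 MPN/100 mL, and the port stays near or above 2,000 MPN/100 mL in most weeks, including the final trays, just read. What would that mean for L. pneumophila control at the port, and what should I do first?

It is tempting to picture the ions working in the tank while Legionella shelters downstream. That would be plausible, since biofilm and amoebae protect cells, and corroding metal can strip silver and copper from solution. But we should look at what the trays actually count before explaining the difference.

Legiolert scores brown color or turbidity in a selective medium. In ordinary potable water that stands in well for L. pneumophila, because the other bacteria are usually sparse enough, and susceptible enough, to be suppressed. We have a corroding loop, disturbed weekly by coupon pulls, after ten weeks of selection for metal tolerance. Our port could now be shedding organisms such as Pseudomonas or Stenotrophomonas in numbers that break through the medium. A steady population of those would look just like Legionella surviving treatment.

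The kit controls cannot separate these explanations, because they contain none of our loop's community. Nor does the tank's thirtyfold fall vouch for the port, which has its own biofilm. Knowing that L. pneumophila lived in the loop at the start makes true positives credible, but does not identify what is growing in week ten.

The other worries matter less. Incomplete neutralization would lower counts, so it cannot explain the high ones, and MPN scatter is far too small to account for the gap. With 100 mL tested, the tray tops out near 2,270, so saturation could hide a decline, though the remaining count would still be high. Identity is what could reverse our conclusion, and the final trays still hold the organisms responsible.

We should read this as possible control failure at the port, unconfirmed because other bacteria could be turning wells positive. I consider that risk substantial. First, keep the final trays and subculture a spread of positive port and tank wells today on BCYE with and without cysteine, identifying the growth by L. pneumophila-specific PCR. We should report persistence only if those wells confirm it.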